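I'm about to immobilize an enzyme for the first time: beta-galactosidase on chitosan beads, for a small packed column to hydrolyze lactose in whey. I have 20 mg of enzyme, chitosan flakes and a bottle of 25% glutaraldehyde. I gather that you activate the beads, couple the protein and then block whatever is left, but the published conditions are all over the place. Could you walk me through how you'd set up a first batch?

I would activate with 0.5% glutaraldehyde, couple overnight in the cold and block with glycine, risking only 2 mg of enzyme at first. Check its source, because Aspergillus oryzae enzyme suits acid whey near pH 4.5, whereas Kluyveromyces enzyme suits sweet whey near pH 6.5 and needs potassium and about 1 mM magnesium.

Dissolve 1 g of chitosan in 50 mL of 2% acetic acid overnight. Let the bubbles clear, then drip it through a fine needle into gently stirred 1 M NaOH, aiming for beads of 1 to 2 mm. Harden for two hours and wash until neutral.

In a fume hood, rock 1 g of wet beads for one hour at room temperature in 10 mL of 0.1 M potassium phosphate, pH 7, containing 0.2 mL of your glutaraldehyde stock. Yellowing is normal. Wash at least five times, since leftover glutaraldehyde inactivates the enzyme.

Add 2 mg of enzyme in 4 mL of the same buffer, with magnesium if needed, and rock overnight at 4 °C. Avoid Tris, which competes for aldehydes, and stir bars, which grind beads. Save the supernatant, block with 0.1 M glycine at pH 7 for an hour, then wash with 0.5 M KCl followed by working buffer. Store the beads wet and cold.

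Assay the starting solution, supernatant and beads with ONPG, keeping some free enzyme alongside as a stability control. If most activity remains in solution, use more beads. If it disappears but the beads are weak, crush a few. A jump in activity points to slow diffusion, so make smaller beads. Otherwise, try 0.1% glutaraldehyde, or genipin as a slower, gentler alternative.

Once it works, scale up and feed the column upward at about 30 °C for the yeast enzyme or 45 °C for the fungal one. Start with a 30 minute residence time and adjust by measuring glucose. Clarify and pasteurize the whey first, as clogging and microbial growth quickly ruin columns.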